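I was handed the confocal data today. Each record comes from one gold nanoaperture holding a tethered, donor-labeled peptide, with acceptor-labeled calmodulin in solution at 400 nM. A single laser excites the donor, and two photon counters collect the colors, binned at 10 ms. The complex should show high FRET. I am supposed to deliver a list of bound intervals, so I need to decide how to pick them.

These counts have more than one source. Donor photons, D, come from the peptide, but acceptor photons, A, can also come from calmodulin stuck to the aperture, which the laser weakly excites directly. That contribution wanders, so I cannot subtract a constant, and A/(A + D) would rise with nothing bound. Only real binding pulls the donor down too.

I will therefore use **M = A × (D − D0)²**, which stays near zero unless the donor moves. First I need to correct background and bleed-through and remove bins where the donor goes fully dark, or blinks and bleaching will pass as events. D0 will be the median of each record's upper donor plateau.

Apertures differ in brightness, so each record gets one threshold of its own. I will try one eighth to one quarter of its bound level, above the noise, and list the intervals exceeding it.

I know of no validation on this instrument. I should confirm stable plateaus and clear opposing steps, then request a nonbinding peptide control with 400 nM labeled calmodulin.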